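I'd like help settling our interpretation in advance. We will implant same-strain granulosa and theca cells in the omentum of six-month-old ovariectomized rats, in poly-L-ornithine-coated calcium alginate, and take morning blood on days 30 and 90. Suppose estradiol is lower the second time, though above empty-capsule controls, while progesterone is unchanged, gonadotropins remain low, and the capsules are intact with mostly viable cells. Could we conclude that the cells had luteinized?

You would be assigning a change to the cells when two things have spent three months in the animal, the cells and their housing. A material can remain whole while its composition or stiffness shifts, and living cells can respond by secreting differently. Your intact capsules therefore would not clear the alginate. Luteinization should also tend to raise progesterone, which in your scenario does not move. You might spend a year adjusting cell differentiation when the formulation needed attention.

I would suspect the gel first. Coated calcium capsules can give just this pattern, with estradiol waning from roughly day 40-60 and the other hormones undisturbed. Calcification may be responsible, but stiffness is another candidate, and why progesterone escapes is unknown. Some labs get sustained estradiol from other calcium preparations, so establish what yours does.

Replace the two bleeds with weekly ones through day 90. Run a second group that differs only in being crosslinked with strontium chloride, and include empty capsules of each kind and ovary-intact rats. On the little evidence available, strontium can prevent both visible calcification and the decline. Compare each animal's slope after day 40, and use von Kossa staining on early and late explants. If deposits and falling estradiol appear only with calcium, the gel is implicated. If both groups decline, or progesterone climbs, then investigate luteinization, along with cell loss and oxygen supply.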